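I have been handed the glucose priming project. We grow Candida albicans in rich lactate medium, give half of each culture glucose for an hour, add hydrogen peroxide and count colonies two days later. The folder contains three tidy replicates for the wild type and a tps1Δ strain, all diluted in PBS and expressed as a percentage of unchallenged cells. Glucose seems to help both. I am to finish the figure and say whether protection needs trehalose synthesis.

The natural move is to run a fourth replicate and write "not required". But lactate-grown tps1Δ cells can die within 20 minutes in PBS, apparently from hypoosmotic shock, so these counts may partly record death in the dilution tubes.

Won't the unchallenged control absorb that? Calling the fraction that survives dilution d, I get:

Measured survival = true survival × d(stressed) / d(unstressed).

It cancels only if the two fractions match. Peroxide injury and glucose could each shift them, creating or hiding protection in every replicate alike. The mutant might really gain nothing from glucose, or be harmed by it. I need to start again.

1. I will get prototrophic strains with matched markers. Trehalose is made from UDP-glucose, so a uridine requirement would muddy the answer.
2. I will dilute each strain into PBS, fresh medium and 1 M sorbitol, wait 20 minutes or my longest handling time, and plate. Dividing each count by the medium count gives recovery. I need this for glucose-treated and peroxide-treated cells too.
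3. Unless it recovers cells poorly, sterile 1 M sorbitol goes into every quench, wash and dilution for both strains. From 10⁷ cells/ml, four transfers of 100 µl into 900 µl should give about 100 colonies per 100 µl. I will plate promptly, adding earlier dilutions for stressed samples.
4. I will titrate peroxide for each strain, going lower for the mutant so that a rise or a fall is measurable. Within a strain, both glucose conditions get the same dose.
5. I will assay trehalose before and after peroxide, since glucose alone may leave it undetectable in exponential cells.

The evidence for PBS sensitivity is limited, and no established correction factor can rescue the old counts. If my answer changes after altering strains, doses and diluent together, I cannot credit the diluent alone.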